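Cycloheximide tests are meant to identify genes that can be induced without new protein synthesis. Some transcripts are initially inhibited but later recover, probably through stress signalling and loss of repressors. Measured only after recovery, they are wrongly classed as independent of new protein.

Oxygen studies face a related difficulty. In mixed blood cultures, low oxygen curbs granule release by natural killer cells at day 3, but a week-long culture shows no deficit, for uncertain reasons. Both late measurements conceal a real early effect.

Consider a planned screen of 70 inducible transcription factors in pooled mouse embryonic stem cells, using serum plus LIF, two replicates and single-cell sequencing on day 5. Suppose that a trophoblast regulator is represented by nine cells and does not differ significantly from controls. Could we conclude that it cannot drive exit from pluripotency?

A negative endpoint cannot distinguish a response that never began from one since erased. Here, turnover of the population can hide an effect as recovery does in the transcripts and killer cells. Nine cells may be the remnant of a strongly responding line, so rejecting the factor is unjustified.

In this medium, potent factors alter the transcriptome within 12–24 hours, then their cells decline through slower division and death. Even a three-day wait loses strong hits. Make the main harvest at about 24 hours, and report counts alongside scores. Retain any factor that scores then, even if it later fades, and retest it alone.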